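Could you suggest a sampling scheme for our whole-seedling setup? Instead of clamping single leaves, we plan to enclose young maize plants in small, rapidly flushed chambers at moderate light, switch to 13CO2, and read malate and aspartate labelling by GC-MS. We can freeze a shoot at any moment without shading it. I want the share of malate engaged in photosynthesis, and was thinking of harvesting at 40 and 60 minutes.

Add harvests at 0, 5, 10 and 20 s, and base your estimate on those. Fit a line to malate's unlabelled percentage against aspartate's, then subtract the intercept from 100. This gives the active share, provided active malate and aspartate label equally fast. Your late harvests also capture slow-labelling malate, which in maize leaves can double the estimate or more. The difference varies between laboratories and may be slight in your seedlings, so work out 100 minus the late unlabelled plateau too. Quote the early estimate, and present a higher late one as an upper limit.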